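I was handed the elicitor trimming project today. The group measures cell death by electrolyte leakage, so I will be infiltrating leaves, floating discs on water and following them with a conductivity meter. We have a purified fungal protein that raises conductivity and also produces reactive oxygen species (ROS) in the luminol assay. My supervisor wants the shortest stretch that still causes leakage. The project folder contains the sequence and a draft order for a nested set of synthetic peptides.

Above all, I need to test death with fragments fused to His-tagged maltose-binding protein (MBP) and keep synthetic peptides for ROS. A free peptide can produce a burst without killing even when the same residues kill as a fusion. A meter cannot detect death that never happened, so flat traces could persuade me to keep far more sequence than necessary.

I will change the order to overlapping 30-mers and run luminol assays at 1 µM, repeating negatives at 10 µM. Trimming the shared active stretch and comparing half-maximal concentrations (EC50) will give me a core.

Then I will express that core, a version with four native neighbors per side, and progressive truncations in E. coli, each behind N-terminal His-MBP. They will come off nickel resin and stay uncleaved.

For the dose, I need a full-length titration from around 1 nM to 1.5 µM. All fusions go in at equal molarity, comfortably above the EC50. An EC50 in the tens of nanomolar would justify 1 µM.

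Each leaf gets full-length fusion and identically purified MBP, in matching buffer because salts affect conductivity. I will pair the free core with its exact fusion too. Alongside leakage, I will score intact patches on days two to five, in three independent experiments.

I can write "inactive at this dose" only when a fusion repeatedly tracks MBP while a longer one kills. I need its mass as well, since a clipped insert would hardly shift a band.

An alanine scan comes last, with fusions for death and peptides for ROS. Overlapping essential residues would support one epitope, and I must confirm that inactivating changes silence both responses in the whole protein.

My report will give readout, format and dose for each minimum, without claiming that fused segments work alone. The precedent is only one family, so if my free core kills reliably, peptides will do.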